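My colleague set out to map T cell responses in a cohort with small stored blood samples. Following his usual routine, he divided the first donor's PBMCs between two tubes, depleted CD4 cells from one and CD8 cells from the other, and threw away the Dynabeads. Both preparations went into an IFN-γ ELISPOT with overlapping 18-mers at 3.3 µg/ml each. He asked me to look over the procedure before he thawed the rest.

The CD8 cells he threw away could have supplied his CD8 assay. Plated on their beads with no added presenting cells, they give roughly the same counts as CD4-depleted PBMCs. He is therefore spending twice the blood he needs.

He should rock each entire sample with anti-CD8 Dynabeads, at five to ten per expected CD8 cell, for 20 minutes at 4°C. The captured cells, washed twice, become the CD8 assay. The remainder, cleared again on the magnet, becomes the CD4 assay. Each fraction is resuspended at 5 million starting PBMC equivalents per ml and incubated at 100 µl per well for 24 hours. Anti-CD4 capture is no substitute, because bead-bound CD4 cells may lose about two-thirds of their response.

His peptide dose may be causing a similar CD4 loss. He should lower those wells to 0.33 µg/ml per peptide while keeping 3.3 µg/ml for CD8 cells, which respond poorly to dilute 18-mers. Both loss estimates rest on little evidence, so he should first titrate in known responders with matched DMSO and compare the old and new CD8 preparations.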